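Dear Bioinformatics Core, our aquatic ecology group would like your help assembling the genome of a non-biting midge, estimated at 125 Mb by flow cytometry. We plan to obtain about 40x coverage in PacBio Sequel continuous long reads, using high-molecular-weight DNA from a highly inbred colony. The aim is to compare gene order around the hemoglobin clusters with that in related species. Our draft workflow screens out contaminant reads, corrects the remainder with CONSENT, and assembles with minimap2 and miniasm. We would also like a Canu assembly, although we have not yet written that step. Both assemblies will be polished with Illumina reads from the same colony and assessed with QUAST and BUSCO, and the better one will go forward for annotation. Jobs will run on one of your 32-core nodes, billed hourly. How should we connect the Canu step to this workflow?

Canu corrects and trims reads itself before assembling them, so the choice is whether to give it the screened raw reads or the CONSENT output. Reusing the corrected reads is tempting because correction is usually a large part of Canu's running time, and you pay by the hour. Passing them in as raw would just correct them twice, but declaring them corrected would bring a real saving.

What makes me hesitate is the hemoglobin clusters. In these midges I expect tandem arrays of similar genes, so the reads aligned together for correction may come from several different copies. A consensus can erase the small differences that distinguish those copies, and any read shortened or dropped along the way may be one that linked an array to its flanks. Canu could not recover that information. Its own correction is also fallible, but it selects overlaps with the aim of limiting confusion between repeats. If both assemblies inherited the same CONSENT error, they could agree on the wrong gene order, and Illumina polishing would be unlikely to repair it.

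I am much less concerned about divergent haplotypes masquerading as extra copies, since the colony is highly inbred. Gut and other microbial DNA is already dealt with by your screen, which both branches can share. Coverage of about 40x should be adequate and gives me no reason to subsample. At 125 Mb, I would expect a full Canu run to take roughly one to a few days on our node, which seems a reasonable price for an independent reconstruction of the region you care about.

I would therefore branch immediately after contaminant screening, and I am fairly confident in that choice. Give Canu the uncorrected reads with its raw PacBio setting and genomeSize=125m, confine it to the 32-core node, and let it run correction, trimming and assembly. Its contigs then rejoin your workflow at Illumina polishing, while the CONSENT and miniasm branch stays as drafted.

My one precaution concerns choosing the winner. QUAST and BUSCO can both look excellent despite a collapsed tandem array, so map the raw reads back to each assembly and favor the one with even depth and continuous read support across the hemoglobin clusters.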